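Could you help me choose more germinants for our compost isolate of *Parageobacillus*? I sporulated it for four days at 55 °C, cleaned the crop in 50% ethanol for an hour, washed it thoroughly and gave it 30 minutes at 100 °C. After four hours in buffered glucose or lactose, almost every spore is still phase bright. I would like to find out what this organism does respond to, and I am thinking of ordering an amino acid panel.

Either ethanol or heat activates spores of this genus, but ethanol followed by your heating step can cut sugar-triggered germination to 5% or less. Washing in between does not prevent this, so you have not yet ruled out either sugar. Hold the order and retest with a single activation.

1. Grow three independent crops as before, wash them in water and divide each into four.
2. Leave one portion untreated. Give the second 50% ethanol for one hour at 25 °C and four water washes. Heat the third at 100 °C for 30 minutes and chill it on ice. Give the fourth your original sequence.
3. Incubate each at 55 °C with and without 100 mM glucose.
4. Score 100–150 spores at zero and four hours, counting dark and grey ones as germinated.

The effect is known from only a few strains, so let this comparison decide. If a single treatment works, adopt it alone and revisit lactose. Also plate your old suspension on rich agar, since those spores may well be alive.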